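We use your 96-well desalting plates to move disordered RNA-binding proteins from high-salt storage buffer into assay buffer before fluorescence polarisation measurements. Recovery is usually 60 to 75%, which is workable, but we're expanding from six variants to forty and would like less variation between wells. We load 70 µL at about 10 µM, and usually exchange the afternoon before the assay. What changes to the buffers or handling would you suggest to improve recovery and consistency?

I'd first exchange into a buffer with more salt, on the day of the assay, and make the final drop in salt by dilution. Disordered RNA-binding proteins often condense or stick to surfaces at low salt, and each variant does so differently, both in the resin and overnight.

1. Equilibrate with assay buffer containing about 300 mM salt. If your highest assay concentration is 1 µM, the roughly sevenfold dilution carries over only about 45 mM. Match the final salt across every titration point.
2. Include 0.01% Tween 20 in the equilibration and assay buffers, and collect into low-binding polypropylene to reduce adsorption.
3. Give every well the same three or four equilibration washes, using the speed and time in the plate instructions and a balanced swing-out rotor. Load promptly so the resin doesn't dry.
4. Spin the thawed stocks, then pipette slowly onto the centre of each bed, since liquid running down the side carries salt through. If 70 µL is near the bottom of your plate's range, add the buffer stacker given in the instructions.
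5. Measure each eluate's concentration and use that in the fits, so remaining differences in recovery don't become apparent differences in Kd. Tryptophan-poor variants may need a detergent-compatible protein assay.

Before scaling up, run your best and worst variants in triplicate in the current and new buffers, measuring immediately and again the next morning after a spin. Low initial recovery that improves with salt points to solubility, while improvement with Tween alone suggests adsorption. An overnight drop implicates storage, and uneven eluate volumes point to loading or centrifugation. Keep one reference variant on every plate thereafter.

If binding is tight, you may be able to skip desalting altogether, since diluting a 500 mM salt stock twentyfold leaves just 25 mM. For weak binders that need nearly undiluted protein, exchange directly into assay buffer with Tween just before use, and watch total fluorescence alongside polarisation for signs of condensation.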